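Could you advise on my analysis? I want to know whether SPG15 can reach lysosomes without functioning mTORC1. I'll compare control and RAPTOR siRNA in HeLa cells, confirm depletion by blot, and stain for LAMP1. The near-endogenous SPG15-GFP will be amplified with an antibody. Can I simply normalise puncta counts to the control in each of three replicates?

Faint GFP is the obvious worry, but your amplification addresses it.

Whenever a protein is put out of action, I ask what remains, since a remnant can obstruct things that its absence would allow. Damaged recognition domains impair the enzyme DTX2, possibly by getting in its way, although it works with them deleted. Similarly, mTOR inhibitors strand mTORC1 on lysosomes and, possibly for that reason, push SPG15 below fed levels within an hour, opposite to starvation. That could fake a requirement.

Such obstruction needs mTORC1 on the lysosome, however, and depleting RAPTOR takes away the subunit that docks it there. Go ahead. Use one threshold, include cells without puncta, and divide the knockdown mean by the control mean within each replicate.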